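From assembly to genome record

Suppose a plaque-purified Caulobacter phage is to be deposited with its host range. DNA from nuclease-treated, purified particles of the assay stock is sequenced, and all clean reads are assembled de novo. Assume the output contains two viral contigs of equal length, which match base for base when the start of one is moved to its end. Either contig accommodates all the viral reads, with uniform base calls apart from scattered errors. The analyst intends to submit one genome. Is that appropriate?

Assemblers write sequences as lines, so a genome that assembles as a circle must be opened somewhere. If it is output twice with different opening points, the result is two contigs describing the same molecule.

A second viral contig deserves inspection because a stock can keep two dissimilar genomes despite repeated plaque purification, density banding and uniform particle shape. That is known from one cyanophage stock, and how widely it occurs is unsettled. In such a mixture, each genome has its own distinct terminase and structural genes. One would then test single-plaque lysates and uninfected host by genome-specific PCR, and attribute traits to the stock.

Here the contigs are identical after rotation, so they count as one genome. The mapping leaves no viral reads to suggest a scarce companion and no consistently mixed bases to suggest merged relatives. The DNA also comes from the stock used in the assays.

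No mixture tests are needed. Remove the duplicate, choose a conventional starting point, and submit one genome with its host range, treating the preparation as one phage within the detection limit.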